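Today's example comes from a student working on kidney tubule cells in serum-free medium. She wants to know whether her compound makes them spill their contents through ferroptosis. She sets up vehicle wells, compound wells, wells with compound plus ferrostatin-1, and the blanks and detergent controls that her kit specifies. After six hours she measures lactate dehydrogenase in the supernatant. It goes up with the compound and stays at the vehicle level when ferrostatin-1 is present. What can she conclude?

Think about when a rescue like this can fool you. If you measure a prostaglandin, healthy cells are making it all the time, and ferrostatin-1 can turn that production down, possibly because synthesis needs lipid peroxides. The co-treated wells can then land on the vehicle value even though the inducer still multiplies output. You would have to judge them against the inhibitor alone. With oxylipins you would also ask whether dying cells had merely stopped eating what the medium supplied.

Now look at what she measured. Lactate dehydrogenase is a protein that already sits in the cytoplasm and escapes when the membrane breaks. There is no peroxide-dependent synthesis for the drug to turn down, and her medium supplies none for cells to consume. She can read this rescue in the ordinary way.

So let us do that. First, subtract the kit's blank from every reading, and confirm that the signals lie in the linear range. Second, convert each value to percent cytotoxicity. Take the sample minus the vehicle, divide by the detergent maximum minus the vehicle, and multiply by one hundred. Third, average the replicate wells within each experiment, because your independent units are the separate experiments. Fourth, compare the compound with vehicle, and then compare co-treatment with the compound, giving each difference with its confidence interval. Finally, look down the microscope and confirm that the protected cells are intact.

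If the pattern holds across repeats, she can say that her compound ruptures membranes and that ferrostatin-1 prevents it. That is good evidence for ferroptosis. As with any assignment of a death pathway, she can strengthen it with an independent rescue, such as FSP1 overexpression. But the return to the vehicle level means just what it appears to mean, which is that the cells were protected.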